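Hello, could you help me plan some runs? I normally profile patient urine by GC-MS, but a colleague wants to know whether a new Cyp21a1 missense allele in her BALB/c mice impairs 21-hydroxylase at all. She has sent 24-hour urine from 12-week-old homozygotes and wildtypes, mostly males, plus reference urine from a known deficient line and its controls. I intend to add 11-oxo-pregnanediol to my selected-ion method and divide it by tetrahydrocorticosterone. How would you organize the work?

I would drop that ratio. Your denominator is undetectable in male mice, wildtypes included, so save it as corroboration for the few females. Your numerator might respond, but it assumes human-like metabolism, and mice add more hydroxyls to their surplus progesterone. The marker demonstrated in both sexes is tetrahydroprogesterone with three further hydroxyls, thought to sit at 6, 11 and 16.

First, switch to full scan and run the deficient reference line against its same-sex controls. With methyloxime-trimethylsilyl derivatization, the expected mass is 366 + 29 for one ketone + 4 × 72 for four hydroxyls, or 683. Look for an enriched peak with predicted fragments at m/z 652 and 562.

Next, study its whole spectrum and retention index, since your software may suggest the isomer tetrahydrocortisol. Take your quantifier and qualifier from what you observe. Identity stays tentative and amounts semiquantitative without a standard.

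Finally, repeat the full-scan comparison in the new line. The marker is unvalidated for this strain, age and allele, so measure plasma progesterone before calling the variant damaging or harmless.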